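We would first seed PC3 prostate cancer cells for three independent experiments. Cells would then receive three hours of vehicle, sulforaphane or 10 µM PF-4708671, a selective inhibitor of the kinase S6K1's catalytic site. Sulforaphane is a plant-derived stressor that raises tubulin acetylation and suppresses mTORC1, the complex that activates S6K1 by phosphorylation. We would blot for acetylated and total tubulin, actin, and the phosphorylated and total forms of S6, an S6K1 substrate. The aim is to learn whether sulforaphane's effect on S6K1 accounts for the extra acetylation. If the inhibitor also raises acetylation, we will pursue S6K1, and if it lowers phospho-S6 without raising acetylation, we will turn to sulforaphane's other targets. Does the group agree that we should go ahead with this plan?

Three hours should be long enough to see a response, since phospho-S6 falls within about an hour and tubulin acetylation can rise on a similar timescale. Changes in tubulin abundance are covered by the total tubulin blot. S6K2 could sustain some S6 phosphorylation, but we only need a clear drop, so that is no obstacle either.

The harder question is what happens to S6K1 itself during those hours. Sulforaphane suppresses mTORC1, leaving the kinase dephosphorylated and inactive. PF-4708671 blocks catalysis while mTORC1 keeps working, and it actually increases S6K1 phosphorylation at Thr389. Both treatments therefore lower phospho-S6 while pushing the kinase into opposite states. Phosphorylation also governs what S6K1 binds: the dephosphorylated form associates with eIF3, for example, and leaves when phosphorylated. If acetylation depends on a binding function of dephosphorylated S6K1, the inhibitor would lower phospho-S6 without raising acetylation. We would then abandon the right protein, and none of our blots would warn us.

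The cell's metabolism can respond to the drug as well. PF-4708671 can inhibit mitochondrial complex I and activate AMPK independently of S6K1. AMPK promotes tubulin acetylation under stress through the acetyltransferase αTAT1, so a rise could also mislead us. That error is less costly, because follow-up work would probably expose it, whereas we would be unlikely to revisit a discarded target. We can be confident that the inhibitor is an incomplete mimic of sulforaphane, although whether the difference matters for acetylation remains open.

We should run the experiment with two additions before letting it decide our direction. One is a rapamycin arm, with Thr389 blotted across all treatments, to reproduce the dephosphorylated state. The other is to repeat the treatments after S6K1 knockdown, which tests whether each response needs the protein. We should turn to other targets only if rapamycin also fails to raise acetylation and sulforaphane's effect survives the knockdown intact.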